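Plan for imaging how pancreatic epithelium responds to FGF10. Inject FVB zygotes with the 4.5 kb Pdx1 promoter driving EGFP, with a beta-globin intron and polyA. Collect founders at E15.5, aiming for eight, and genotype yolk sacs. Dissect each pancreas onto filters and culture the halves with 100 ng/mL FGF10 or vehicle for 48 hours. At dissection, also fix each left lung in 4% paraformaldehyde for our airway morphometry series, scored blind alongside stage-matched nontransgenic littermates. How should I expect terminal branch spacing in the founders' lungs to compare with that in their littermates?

For the lungs to differ, something about carrying this construct has to reach them by E15.5. FGF10 certainly changes airway branching, but mine goes only onto cultured pancreas halves, by which time the lungs are in fixative. Their exposure is zero.

Could the transgene act at a distance? The Pdx1 fragment drives expression mainly in pancreas, duodenum and distal stomach, and its product is a fluorescent protein that stays inside cells. Some cassettes use a growth hormone minigene for splicing and polyadenylation and can secrete active hormone, but my beta-globin sequences supply nothing comparable. Even if a large array soaked up some pancreatic transcription factors, the mother largely sets fetal glucose supply, so I see no convincing route to altered airways.

Integration is the next possibility. Each founder has its own insertion, usually on one chromosome copy and often in only some cells. If a few hundred genes could disturb branching when one copy is lost, which seems generous, the chance is around one percent per founder. An insertion beside a lung enhancer might make the airways green, but would hardly move their tips. At worst I would expect an isolated odd embryo, since eight independent insertions should not push in a common direction.

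Developmental age is a much larger influence. Tip number is climbing quickly at this stage, so a few hours can shift spacing more than anything above, and injected, transferred embryos do vary in their progress. However, the nontransgenic littermates also came from injected zygotes, shared the same recipients and are already stage-matched. What remains should be scatter in both groups, with blind scoring keeping my expectations out of it.

I expect terminal branch spacing in the founders to be indistinguishable from that in their littermates, with overlapping distributions and no consistent shift. I am quite sure of that, and I will collect and score the left lungs as planned.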